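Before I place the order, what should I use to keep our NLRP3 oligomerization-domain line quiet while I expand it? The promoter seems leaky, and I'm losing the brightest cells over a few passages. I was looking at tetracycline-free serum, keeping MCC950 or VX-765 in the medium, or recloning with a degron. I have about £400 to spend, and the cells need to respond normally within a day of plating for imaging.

I'd buy tetracycline-free serum, provided your construct is dox-inducible, and a small vial of VX-765. Together they should be around your budget, but get the serum quote first. I'd skip MCC950. NLRP3 activated by forced clustering can resist it even with an intact binding site and drug present before expression, probably because clustering loosens the closed NACHT conformation that it holds. That may not apply to every fusion, so you could test a borrowed aliquot at 1 to 10 µM, with nigericin-treated wild-type cells as a control.

1. Tetracycline-free serum tackles the cause if trace tetracyclines are driving expression, and needs no washout. It won't stop intrinsic promoter leak or help a non-Tet system.
2. VX-765, at around 10 to 25 µM, blocks caspase-1 however NLRP3 is activated. Replace it every two days. At plating, wash three times and leave the cells overnight without it. The catch for imaging is that ASC specks still form, and cells can still die through caspase-8.
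3. CY-09, at 1.5 to 6 µM, is worth trying if those specks are a problem and your construct retains NACHT. It can inhibit clustered NLRP3 that resists MCC950, but check toxicity over several passages. Oridonin and RRx-001 can too, but are covalent, so recovery may be slow.
4. A degron is the longer-term answer if leak persists and the drugs fail. It takes weeks, the ligand adds cost, and the tag may alter NLRP3 behaviour, so I'd first try picking tight clones or using a tighter promoter.

Restart from your earliest vial, since the current culture has already been selected for weak expression. Split it into your current serum, tetracycline-free serum, and tetracycline-free serum with VX-765. Over two or three passages, follow uninduced specks, death and the fluorescence of an induced aliquot. Then check that washed-out cells respond at 24 hours as well as untreated early-passage cells do. If serum alone works, drop the drug.

If the cells you're losing are bright without induction, they are your leakiest, and moderate expressers will probably image better anyway. Freeze plenty of early vials and thaw afresh every few weeks.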